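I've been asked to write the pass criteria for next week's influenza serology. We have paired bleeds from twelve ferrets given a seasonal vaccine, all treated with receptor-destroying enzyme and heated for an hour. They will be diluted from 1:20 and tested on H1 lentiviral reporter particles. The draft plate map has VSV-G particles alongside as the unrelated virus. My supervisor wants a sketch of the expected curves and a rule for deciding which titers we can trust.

I can't promise a horizontal VSV-G line. Ferret serum may neutralize that envelope nonspecifically despite both treatments, giving a dip that fades with dilution. Demanding flatness could fail perfectly usable bleeds.

I'll start with RdPro, derived from the RD114 envelope. Since support for it is limited, I'll first run both controls against several paired bleeds, from 1:20 onward, under our exact conditions. A control qualifies if its background-corrected signal matches its own no-serum wells, within their scatter, without a dose trend. The sketch and the rule come after that.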